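Must two effective treatments work best together? Yeast geneticists add copies of a repeated gene by nicking the DNA on either side of it. Two strong nicks can give fewer new copies than a strong nick with a weaker partner, possibly because simultaneous breaks prevent useful repair. More generally, once one treatment supplies most of the necessary drive, another powerful one may do net harm.

**Exercise**

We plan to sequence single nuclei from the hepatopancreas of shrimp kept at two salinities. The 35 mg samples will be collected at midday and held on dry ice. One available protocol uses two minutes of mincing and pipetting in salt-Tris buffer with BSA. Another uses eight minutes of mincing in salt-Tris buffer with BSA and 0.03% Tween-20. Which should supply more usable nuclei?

**Solution**

Count all the treatments acting towards the same end, including any hidden in storage, because their combined effect may exceed the optimum. Freezing and thawing act as the first strong nick, and detergent as the second. It is a particular fact about this tissue that thawing in buffer already liberates nuclei. Tween can then degrade them severely, probably because it meets them uncovered. Choosing the second protocol for its thoroughness could thus cost the whole salinity comparison.

In yeast, the remedy is a weaker second nick. Here the gentler partner is mechanical, and the detergent is omitted altogether.

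Choose the first protocol, although its advantage is known only qualitatively. Transfer the tissue straight from dry ice into 1 mL of cold buffer. Mince for one minute, then pipette with a P1000 and a P200 for 30 seconds apiece. Without pausing for lysis, filter through 40 µm and then 20 µm strainers so that debris cannot block the droplet channels.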